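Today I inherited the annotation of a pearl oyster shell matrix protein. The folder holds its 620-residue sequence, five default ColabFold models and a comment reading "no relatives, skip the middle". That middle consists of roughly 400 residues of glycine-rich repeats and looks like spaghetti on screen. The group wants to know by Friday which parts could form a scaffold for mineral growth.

I can't accept "no relatives" from MMseqs2 alone. It can leave low-complexity stretches practically unaligned, which could explain the spaghetti in all five models.

I'll tally non-gap sequences column by column. If the middle is bare, I'll keep it unmasked and rebuild the alignment with Jackhmmer, which sometimes retrieves hundreds of times as many hits. Once I see depth rise there, I'll repeat the prediction.

Should the models converge, I'll present both searches and call the fold provisional, since those new hits might share nothing beyond composition.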